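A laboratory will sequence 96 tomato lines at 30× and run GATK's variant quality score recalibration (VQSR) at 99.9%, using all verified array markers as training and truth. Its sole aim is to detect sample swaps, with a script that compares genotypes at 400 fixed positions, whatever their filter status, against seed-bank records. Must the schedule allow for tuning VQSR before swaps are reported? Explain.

Model answer: Inadequate depth is the usual worry, but 30× is ample for identifying lines.

A subtler issue is that the filter learns from examples validated by another technique. Any that are measured poorly here pull its threshold down. Badly called array markers can thus admit many probably false SNPs, which is why they should be hard-filtered when an analysis depends on which sites pass.

That may well happen in this run. However, VQSR scores and labels sites without changing genotypes, and the script reads the same 400 positions regardless of their labels. Every choice of training set therefore yields the same matches. The laboratory should keep the full marker list, run the pipeline once and report swaps without allowing time for tuning.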